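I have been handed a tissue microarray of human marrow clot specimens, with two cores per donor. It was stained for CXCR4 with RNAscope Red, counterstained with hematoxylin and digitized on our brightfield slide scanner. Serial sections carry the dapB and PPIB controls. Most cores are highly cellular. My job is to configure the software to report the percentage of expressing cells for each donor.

Before tuning anything, I should ask what these scans could record. Small marrow cells are mostly nucleus, and crowded blue nuclei conceal red dots. The software would find the strong expressers and probably undercount the rest, so a donor with denser marrow might falsely rank lower.

I therefore need a second acquisition. The red deposit fluoresces, so the existing array can be scanned through a TRITC/Cy3 filter without restaining. I will expose for faint dots, add a shorter exposure if bright cells saturate, and scan dapB identically. A green channel will help me reject autofluorescent red cells.

After registering the scans, I will take outlines from brightfield and dot counts from fluorescence, leaving border dots unassigned. My intensity, size and count cutoffs should pass fewer than 1% of dapB cells. Cells below them are "not detected" only in cores with good PPIB signal.

Support for this masking is qualitative and comes from mouse marrow, so I will measure it here by dividing fluorescence-only positives by all fluorescence positives.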